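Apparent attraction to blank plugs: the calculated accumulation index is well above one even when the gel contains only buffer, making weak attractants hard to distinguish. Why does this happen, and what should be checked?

The likeliest cause is that swimming bacteria linger at surfaces, including the gel edge, so a blank can give an index above one without any chemotaxis. Unintended chemical gradients, measurement errors and the choice of reference can add to this.

The quickest check is to image blanks immediately after loading and every few minutes for 30 minutes, comparing wild type with a motile, nonchemotactic mutant and including fluorescent beads of another colour.

- Surface trapping gives a narrow rim of swimmers in both strains, without bead enrichment. Image at mid-depth and exclude a fixed strip, perhaps the first 10 to 20 µm, chosen from the blanks. Smooth-swimming mutants such as cheY can exaggerate this effect.
- An unintended attractant gives a broader cloud that develops only with wild type. Make the gel in the same batch of buffer as the cells, including any energy source, and wash the cells two or three times. If it persists, prewash the agarose or try a purer lot.
- A measurement error is usually present from the first frame. Image a cell-free chamber for gel fluorescence, correct uneven illumination, check the outline, and compare the index with manual counts. Make sure the reference region is at the same depth and away from bubbles and openings.
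- Dividing by counts of nonmotile cells or beads can inflate the index. They can be nearly absent beside the plug, probably because loading leaves a stagnant liquid layer that only swimmers cross quickly. Plot their profile alone, and if it dips at the edge, use swimming cells as the reference.
- Flow piles up beads as well as cells, often on one side. Load gently and seal the chamber against evaporation.

If a wild-type band appears only late in dense suspensions, the plug may be supplying oxygen to a depleted chamber. Try five- to tenfold fewer cells.

Some residual accumulation is normal, so judge weak attractants against matched blanks at a fixed time. Run at least three chambers per condition on each of three days, with a positive control such as aspartate for E. coli, and compare full distance profiles. If the blank still swamps the response, use a capillary assay or a microfluidic gradient.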